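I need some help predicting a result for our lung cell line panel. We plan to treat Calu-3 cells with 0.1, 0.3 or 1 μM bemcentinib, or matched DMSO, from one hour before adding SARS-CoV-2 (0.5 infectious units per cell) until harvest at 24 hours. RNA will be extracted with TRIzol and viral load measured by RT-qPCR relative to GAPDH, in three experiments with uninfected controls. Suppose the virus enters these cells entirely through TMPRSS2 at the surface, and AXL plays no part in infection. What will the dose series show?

If AXL plays no part, inhibiting it should leave viral RNA at the DMSO level. Toxicity could undo that, since damaged cells may make less virus, but bemcentinib generally becomes cytotoxic at roughly several micromolar, often over longer exposures. Your highest dose is 1 μM for 25 hours, and normalizing to GAPDH would compensate for modest cell loss. The drug can also disturb endosomes and lysosomes, but surface entry through TMPRSS2 bypasses that route.

The simple prediction holds. Expect an essentially flat series, with viral RNA at 0.1, 0.3 and 1 μM matching DMSO within experimental scatter, and no specific viral signal in the uninfected controls.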